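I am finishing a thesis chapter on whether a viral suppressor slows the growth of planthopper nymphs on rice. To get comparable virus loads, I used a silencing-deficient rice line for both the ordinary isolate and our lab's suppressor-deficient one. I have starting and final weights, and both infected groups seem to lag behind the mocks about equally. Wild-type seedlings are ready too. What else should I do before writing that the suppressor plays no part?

Find out why they lag. The rice mutation could switch the cause between deterrence and toxicity, so equal weights neither exclude the suppressor nor vindicate that line.

Run both isolates and mocks on both genotypes. Record phloem ingestion electrically, and remeasure growth after moving nymphs to healthy wild-type rice. Relative to matching mocks, reduced intake with recovery suggests deterrence, while sustained intake without recovery suggests toxicity. Other outcomes settle nothing.

Then ask whether the suppressor-deficient isolate recreates the ordinary isolate's mechanism in wild type. These criteria come from aphids, so apply them provisionally.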